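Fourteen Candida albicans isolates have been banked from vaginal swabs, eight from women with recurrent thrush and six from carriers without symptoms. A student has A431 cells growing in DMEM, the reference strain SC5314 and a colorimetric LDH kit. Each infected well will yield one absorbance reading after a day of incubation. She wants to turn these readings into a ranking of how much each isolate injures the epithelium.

Start with what produces a reading. Within the kit's linear range, A = B + kD, where B is the uninfected background, D is fungal damage and k converts damage to absorbance. On a shared plate, subtraction removes B and division removes k:

Relative damage = 100 × (A_isolate − B)/(A_reference − B).

The medium does not cancel, because it affects D differently for each strain. Damage requires hyphae and the candidalysin they secrete. In serum-free DMEM, SC5314 filaments, whereas most vaginal isolates stall as yeasts or short germ tubes. Their numerators approach zero while the denominator stays large, so an apparently valid plate ranks noise.

Adding serum would raise B and provoke hyphal clumping. It follows that both cells and inoculum should be in serum-free, phenol red-free RPMI-1640, where most isolates filament. Infect confluent, serum-starved monolayers with one yeast per 100 cells for 24 hours at 37°C in 5% CO₂. Expect roughly a tenth to a third of the reference's damage.

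Direct evidence of assay failure in DMEM is thin. Check the premise by looking for hyphae and reproducibly positive numerators in a pilot with both media.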